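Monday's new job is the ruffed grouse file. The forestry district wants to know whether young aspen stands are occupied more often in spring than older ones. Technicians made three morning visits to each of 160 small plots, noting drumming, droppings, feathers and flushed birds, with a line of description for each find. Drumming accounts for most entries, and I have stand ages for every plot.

Which entries actually put a grouse inside a plot this spring? Drumming comes from a live bird, but it carries and is hard to locate. Droppings may be left from winter. If I merge everything, empty plots will look occupied and the age contrast may blur. Discarding drumming would waste most of my information.

So I will label each find separately. A clearly identified bird flushed within the boundary is unambiguous, and moist, distinctive droppings on new snow may qualify too. Other apparently recent droppings, feathers and drumming are ambiguous.

Every sign keeps its own zero or one per visit, with detection probability p_s in occupied plots and f_s in empty ones. For unambiguous finds I set f to zero, forcing those plots to be occupied. They show how often each sign turns up where grouse really live, which helps reveal the error rates elsewhere. I will regress occupancy on stand age with a logit link and fit everything together by MCMC.

Confirmations must never be wrong, so I will also try excluding the snow rule. If few remain, I must simplify and vary the priors.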